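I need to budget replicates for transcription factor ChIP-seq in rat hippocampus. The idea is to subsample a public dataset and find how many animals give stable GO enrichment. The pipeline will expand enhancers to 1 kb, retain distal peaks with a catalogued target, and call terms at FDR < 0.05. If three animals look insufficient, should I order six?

This power estimate sits downstream of a lookup in a partial inventory. Anything unlisted is lost however well it's measured, so repeating the measurement can't bring it back.

Extra rats would sharpen peaks that the pipeline then deletes for lacking a target. I could blame weak enrichment on sample size and double the animals for little gain. This filter costs sensitivity in human data. For rat it's my suspicion, and cheap to test.

Before ordering, I'll rebuild the map with catalogued links where available and the nearest start site for all other distal peaks. Human link maps need that fallback to outperform nearest-gene assignment. I'll restore the original enhancer edges too, as expansion is known to hurt those maps much more often than it helps. Then I'll subsample under both pipelines, adjusting for assigned sequence length, and budget from the completed map if it recovers the factor's known processes better.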